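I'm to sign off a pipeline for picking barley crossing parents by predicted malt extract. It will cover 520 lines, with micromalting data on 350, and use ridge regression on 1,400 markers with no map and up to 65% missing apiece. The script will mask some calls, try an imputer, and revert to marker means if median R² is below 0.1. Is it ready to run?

That automatic fallback bothers me. It lets accuracy on separate entries decide the fate of a method whose output will be used in bulk. Such a gate can throw away something valuable, since many barely informative estimates can probably amount to an informative aggregate.

What would it do here? With so many gaps, recovery could easily fall below 0.1. The script would then substitute means, nudging lines toward the population centre and blurring the relationships that ridge regression depends on. We might cross inferior parents, and nothing in the log would tell us that a better ranking had been available.

Not ready, then. Even near-zero R² can't disqualify an imputer for prediction, and the very sparse datasets that score worst tend to profit most over means. I'll keep the masking score as a description of genotype recovery and replace the gate. All 520 lines will be imputed together, without malting data, by random forest and by expectation maximization, keeping fractional values. Both matrices and a mean-filled baseline will face the same repeated folds of the 350, and the best predictor of held-out malt extract will pick the parents.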